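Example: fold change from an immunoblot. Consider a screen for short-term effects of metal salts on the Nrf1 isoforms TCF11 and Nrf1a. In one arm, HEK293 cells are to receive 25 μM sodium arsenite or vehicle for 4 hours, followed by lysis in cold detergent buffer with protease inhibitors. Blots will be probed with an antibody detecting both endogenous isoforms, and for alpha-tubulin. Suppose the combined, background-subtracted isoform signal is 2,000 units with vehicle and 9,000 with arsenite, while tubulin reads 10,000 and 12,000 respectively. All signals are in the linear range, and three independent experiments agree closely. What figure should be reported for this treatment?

I first need to put the two lanes on the same footing. The isoform signal rises 4.5-fold, but the arsenite lane has 1.2 times as much tubulin. The normalised values are 2,000 divided by 10,000, or 0.20, for vehicle, and 9,000 divided by 12,000, or 0.75, for arsenite. Their ratio is 3.75.

I wonder whether arsenite could have changed tubulin itself, making it a poor reference. Tubulin is abundant and long-lived, so I wouldn't expect its amount to move much in four hours, and a 20% difference is modest. Even if all of that difference came from treatment, the estimate would only shift to 4.5-fold. To manufacture the whole increase, tubulin recovered per cell would have to fall almost fourfold while the lane was overloaded enough to conceal it, and nothing here suggests that. With linear signals and closely agreeing experiments, I'm comfortable with the normalisation.

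I also ask whether the response could be peculiar to HEK293. Cell types differ in arsenite uptake, export and glutathione content, so the size of the effect may well differ elsewhere. That would matter for a claim about cells in general, but the question is what this treatment did in these cells. No result in another line would change that number, so naming the line is enough.

I would report a 3.75-fold increase, or about 3.8-fold, in combined TCF11/Nrf1a signal, normalised to alpha-tubulin and relative to vehicle, in HEK293 cells after 4 hours with 25 μM sodium arsenite, together with the spread of the three experiments' ratios.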